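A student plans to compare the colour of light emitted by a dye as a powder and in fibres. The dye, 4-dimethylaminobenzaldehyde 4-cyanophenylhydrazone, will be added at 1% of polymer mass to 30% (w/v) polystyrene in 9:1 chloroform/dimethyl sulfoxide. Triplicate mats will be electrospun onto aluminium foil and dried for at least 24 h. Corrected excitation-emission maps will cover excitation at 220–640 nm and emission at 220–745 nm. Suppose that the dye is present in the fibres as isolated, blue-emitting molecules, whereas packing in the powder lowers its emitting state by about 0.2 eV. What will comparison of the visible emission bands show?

The dye first dissolves with the polystyrene and then travels with the jet. It is far less volatile than either solvent, so essentially all of it stays in the fibres, at roughly 40 mmol per litre of polymer. Chloroform leaves quickly, while some dimethyl sulfoxide may remain after 24 hours. This polar residue could stabilise the excited state and narrow the gap from the powder. However, the dye is taken to be isolated and blue-emitting in the finished fibres, so wholesale crystallisation or decomposition is excluded, and residual solvent should only adjust the band position.

The exciting light then meets a mat that is 99% polystyrene, which does fluoresce. Its phenyl groups absorb mainly below about 280 nm and emit at roughly 280–350 nm, with a weak tail beyond. To distort the comparison, that tail would have to rival the dye's visible band. The conjugated hydrazone should absorb strongly at roughly 350–400 nm, where polystyrene is nearly transparent, so excitation there selects the dye. The full maps will separate the two emissions and reveal scattering lines, including the second-order line at twice the excitation wavelength.

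Finally, the emitted light must escape. The powder can reabsorb the short-wavelength edge of its own emission, making its peak appear somewhat redder. This acts in the same direction as packing, so it could enlarge the shift but would not conceal it. A thin powder layer limits the effect.

The comparison will show the fibre band at shorter wavelength than the powder band, by about 0.2 eV or 1,600 cm⁻¹. As rough examples, a fibre peak at 420 nm would correspond to a powder peak near 450 nm, and one at 450 nm to about 485 nm. The fibres will emit blue, and the powder a longer-wavelength blue or blue-green.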